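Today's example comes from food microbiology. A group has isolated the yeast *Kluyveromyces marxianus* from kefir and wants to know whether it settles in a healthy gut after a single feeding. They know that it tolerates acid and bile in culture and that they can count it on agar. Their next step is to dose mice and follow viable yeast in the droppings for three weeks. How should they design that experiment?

The familiar way to establish yeast in mice is to give antibiotics. But that disturbs the bacteria a food yeast would have to live with, so begin with a pilot on plain water.

Take a caution from *Candida glabrata*. In untreated mice it can last three weeks at roughly a thousand CFU per gram of cecum, yet that rests on one facility's experience. In other laboratories it can be gone within days, and we do not know why. You can borrow the design, but you must check persistence for your own species in your own animal room.

Use several filter-top cages of acclimated female C57BL/6J mice, eight weeks old. From arrival, provide standard chow and unmedicated water, and give no immunosuppression. Gavage once on day 0, taking 10⁸ cells as a starting dose, and house buffered-saline controls apart. Sample each mouse's stool on days 1, 3, 7, 10, 14, 17 and 21, and take the cecum on the last day.

Weigh, homogenize and plate the samples, including undiluted suspension. Chromogenic Candida agar will serve if you first confirm that your isolate grows recognizably on it. To get CFU/g, multiply colonies by the dilution factor and homogenate volume, then divide by the product of plated volume and sample grams. Plating 0.1 mL from 50 mg in 1 mL makes one colony worth 200 CFU/g. That is your detection limit, and you can lower it with less buffer or additional plates.

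Report the proportion of positive animals beside the log counts. Early colonies may simply be the dose leaving, so require a plateau, most mice positive on day 21, and clean controls.

If the yeast vanishes, verify dose viability and assay sensitivity, then be ready to believe it. Reserve ampicillin, at 1 mg/mL in drinking water, for true clearance or a need for high burdens, knowing that you would then be studying an altered gut.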